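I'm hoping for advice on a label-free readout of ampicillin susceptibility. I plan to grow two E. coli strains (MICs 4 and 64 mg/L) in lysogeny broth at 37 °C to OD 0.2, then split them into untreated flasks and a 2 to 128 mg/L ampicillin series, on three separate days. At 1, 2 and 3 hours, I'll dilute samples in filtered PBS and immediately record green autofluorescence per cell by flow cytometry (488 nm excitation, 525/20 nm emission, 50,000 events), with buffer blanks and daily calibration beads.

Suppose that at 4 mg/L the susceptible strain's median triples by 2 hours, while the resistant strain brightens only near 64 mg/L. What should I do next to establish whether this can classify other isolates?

My first thought is about what makes the cells brighter. Green autofluorescence comes largely from flavins, and the cytometer sums it over each cell. Ampicillin makes E. coli elongate and bulge, and two hours is enough for size to explain much or all of a tripling. That would matter if I were claiming a rise in flavin concentration. For classification, though, enlargement is itself a response to the drug, and here the signal appears near each strain's MIC across a sixteenfold difference. Size would mislead me only if resistant isolates enlarged just as much at the deciding concentration, which this one doesn't.

I also wonder about lysis, since a very susceptible isolate might burst and leave dim debris that looks like no response. That hasn't erased the signal here, and the lower doses, one-hour sample and event counts per volume should reveal it elsewhere.

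Then there is the inoculum. OD 0.2 is roughly a hundred or more times denser than a standard MIC test, so β-lactamase could shift the response to higher doses. But both strains respond about where they should, and such a shift would mostly push resistant producers further into the resistant category.

I would therefore go ahead to an isolate panel. I'd start with roughly 30 to 50 diverse isolates with broth microdilution MICs, covering TEM, AmpC and ESBL producers and including several at 8 to 32 mg/L. Using treated-to-untreated median fluorescence, I'd choose one time, concentration and cutoff, with two hours at the 8 mg/L susceptible breakpoint as the first candidate, plus a rule for lysed samples. I'd then lock those choices and test a larger, independent set, reporting categorical agreement and false-susceptible and false-resistant rates. Keeping the scatter data will show at no extra cost whether fluorescence outperforms morphology alone, but the classifier can be valid either way.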